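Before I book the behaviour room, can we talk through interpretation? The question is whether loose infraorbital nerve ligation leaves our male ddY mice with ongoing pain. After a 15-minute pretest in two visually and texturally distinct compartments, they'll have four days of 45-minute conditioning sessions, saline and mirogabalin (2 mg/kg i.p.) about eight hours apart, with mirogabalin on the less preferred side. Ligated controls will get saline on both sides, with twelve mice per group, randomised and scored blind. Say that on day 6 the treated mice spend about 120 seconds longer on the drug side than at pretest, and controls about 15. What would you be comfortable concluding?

Let's put the two shifts side by side, 120 seconds and 15. Because we pair the drug with the less preferred compartment, we expect some drift towards it through familiarity and regression to the mean. Our saline controls measure that, along with time-of-day effects if their schedule matches. That leaves about 105 seconds attributable to mirogabalin, and a drug-free test makes sedation an unlikely explanation.

Next we ask whether mice would like mirogabalin without any pain, either through direct reward or because it eases anxiety about the disliked side. To overturn our reading, that would have to supply most of those 105 seconds. Gabapentinoids can be rewarding at high doses, but at modest analgesic doses they generally produce little place preference in uninjured rodents, which is why they are used to probe ongoing pain. Since 2 mg/kg is a low mirogabalin dose, pain-independent reward of that size is the less likely explanation, although our two ligated groups don't measure it directly.

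We also apply no facial stimulus during conditioning, so whatever the drug relieves is present while the mice simply move about the box.

We can therefore conclude that mirogabalin produces a place preference in ligated mice, most likely by relieving an ongoing aversive, pain-like state. We should go ahead and describe the result as supporting ongoing pain. For the stronger statement that the preference is specific to nerve injury, we would add sham mice given the same conditioning, expecting little shift.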